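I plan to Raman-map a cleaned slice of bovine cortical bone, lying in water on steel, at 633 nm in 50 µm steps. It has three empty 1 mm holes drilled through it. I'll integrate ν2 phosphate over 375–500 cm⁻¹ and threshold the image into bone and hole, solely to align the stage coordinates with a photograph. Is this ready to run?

Best answer: You are summing a window in a composite, where one ingredient's signal can pass for another's. That will happen here, because bone's organic matrix has a shoulder near 393 cm⁻¹. Anyone measuring mineral content would get too high a value, and should fit four phosphate Gaussians plus an organic one, leaving the latter out of the sum.

To spoil your alignment, though, the extra signal would have to make a hole look like bone. It arises only where there is bone, and your holes contain water. A pixel is classified correctly whether its counts come from apatite or collagen. Integrate, threshold and align as planned.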